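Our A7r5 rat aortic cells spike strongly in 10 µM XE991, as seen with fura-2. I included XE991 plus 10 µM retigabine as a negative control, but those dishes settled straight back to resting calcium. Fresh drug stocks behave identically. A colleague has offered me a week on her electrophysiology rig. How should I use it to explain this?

Spend it measuring how complete your block is, which strong spiking cannot tell you. A7r5 cells express Kv7.5, and your dose spares about half the current in Kv7.5-containing channels. Retigabine can then overshoot the original current, while blocked Kv7.4 recovers very little.

Confirm the subunits by quantitative PCR, then record current in vehicle (Iv), XE991 (Ix) and the combination (Ir). If (Ir − Ix)/(Iv − Ix) approaches or exceeds one, Kv7 rescue is the likely explanation. Other groups' findings vary, so also check that deeper block weakens the effect before pursuing other targets.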